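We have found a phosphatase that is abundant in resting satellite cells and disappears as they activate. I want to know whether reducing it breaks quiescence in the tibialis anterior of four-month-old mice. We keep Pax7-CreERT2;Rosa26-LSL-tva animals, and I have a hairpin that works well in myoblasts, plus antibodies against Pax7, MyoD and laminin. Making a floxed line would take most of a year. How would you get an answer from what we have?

Deliver the hairpin with RCAS through the bloodstream. Its preference for dividing cells tempts people to abandon it or injure the leg first, but injury would activate your controls too. Repeated dosing can label enough cells without it.

Use concentrated RCASBP(A) carrying CMV-mCherry and your U6-driven hairpin, with a separate scrambled stock. Wait three days after tamoxifen, then inject the tail vein on three successive days. Confirm in a few mice that fibers are unlabeled at 72 hours. Collect the others three weeks after the last dose and fix immediately.

Red single cells in controls should be above 95% Pax7+ and below 5% MyoD+. For each mouse, calculate their MyoD+ fraction and the ratio of red fibers to red single cells over whole sections. A rise in both suggests that the phosphatase maintains quiescence in the labeled population.

Support is limited and results differ between labs, so first measure what share of Pax7+ cells you can label. Include TVA-negative mice for background, and give EdU during dosing to detect bias toward dividing cells.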